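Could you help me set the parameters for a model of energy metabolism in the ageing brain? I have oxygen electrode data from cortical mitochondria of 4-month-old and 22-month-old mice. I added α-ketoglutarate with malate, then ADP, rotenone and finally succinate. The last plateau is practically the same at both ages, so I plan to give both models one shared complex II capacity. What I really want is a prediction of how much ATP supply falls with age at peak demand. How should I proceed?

Remeasure that parameter first, because your prediction will inherit any error in it. Your plateaus may agree because both are inhibited. α-Ketoglutarate favours oxaloacetate formation by transamination even after rotenone, and oxaloacetate inhibits complex II. Glutamate removes it. An age effect of roughly a fifth could be missing from your data.

Split each fresh preparation between your old protocol and one without α-ketoglutarate. For the latter, use 10 mM glutamate and 2 mM malate, followed by 2 mM ADP and 10 mM pyruvate, about 1.5 µM rotenone, and 10 mM succinate. Verify the doses by titration. Fit each age to its own glutamate-background plateau, and confirm with a glutamate run in which succinate precedes rotenone.

For each animal, calculate suppression from the two succinate rates as 1 − (α-ketoglutarate run / glutamate run). The mechanism is unproven and the evidence narrow, so this is your local check. Do not multiply the old values by a constant, since suppression could change with age. Share the parameter only if the ages still agree with glutamate.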